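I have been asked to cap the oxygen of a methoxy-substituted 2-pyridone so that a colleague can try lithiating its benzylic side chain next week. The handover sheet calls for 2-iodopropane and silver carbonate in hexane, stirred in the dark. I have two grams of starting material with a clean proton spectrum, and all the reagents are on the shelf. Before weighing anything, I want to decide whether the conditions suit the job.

Would silver send this group to nitrogen? That can happen when such pyridones meet chloromethyl ethyl ether, whose oxocarbenium character may explain the exception. But I am using 2-iodopropane, a simple alkyl halide that cannot form such an ion. Silver in a non-polar solvent remains the sensible way to favour oxygen, so I will follow the sheet. I will monitor by TLC, filter off the salts, purify and take the usual spectra, expecting the isopropoxy methine carbon in the upper 60s ppm. Then I can hand the ether over.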